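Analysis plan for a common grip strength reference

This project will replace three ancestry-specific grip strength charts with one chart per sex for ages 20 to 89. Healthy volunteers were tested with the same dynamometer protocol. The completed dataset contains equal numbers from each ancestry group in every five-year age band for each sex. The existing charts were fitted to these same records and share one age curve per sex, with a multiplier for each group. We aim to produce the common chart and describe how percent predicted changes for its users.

We will use an ordinary pooled fit. Pooling can distort an age curve when some groups supply more of the data at certain ages, because one constant weight per group cannot remove that imbalance. This is the suspected reason that GLI 2023 lung volume predictions exceed all the earlier group predictions in the very old. In our dataset, each group supplies one third of every age band. There is no change in composition for the curve to absorb, so age-specific reweighting and a second reference are unnecessary.

The analysis will proceed in six steps.

1. We will check the records for duplicates, unit errors and departures from the measurement protocol, using the same rules as for the existing charts.

2. We will model mean grip strength as a smooth function of age, separately by sex, giving every participant equal weight. We will retain the existing model form, omit the group multiplier and allow the spread to vary with age.

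3. We will inspect residuals against age and use cross-validation to check that about 5% of observations fall below the fitted fifth percentile.

4. We will calculate each new percent predicted value as 100 × measured strength / pooled prediction. Users holding only an earlier score, with age, sex and group, can multiply it by old prediction / pooled prediction.

5. We will summarize paired changes by group and sex, with confidence intervals from bootstrap samples drawn within the recruitment strata.

6. We will publish predicted values and lower limits for ages 20 to 89, without extrapolating beyond them.

We expect the common curve to lie close to the average of the three existing curves. The group with the highest previous predictions should gain percent predicted across the age range, and the group with the lowest should lose. The report will attribute these shifts to the change in denominator.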